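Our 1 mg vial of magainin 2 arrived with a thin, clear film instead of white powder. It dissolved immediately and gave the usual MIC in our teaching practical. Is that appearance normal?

Yes, that's normal, and with the usual MIC you have good evidence that the peptide is fine. A milligram is very little material, and whether it dries as a fluffy powder or a nearly invisible film depends on the solvent, concentration and drying conditions when the vial was filled. Magainin 2 is usually supplied as a TFA salt that readily takes up moisture, which can also collapse a powder into a glassy layer. Neither implies any damage, and there's no reason to ask for a replacement.

The main practical issue with a film is that it's easy to leave some behind. With the next vial, let it reach room temperature before opening, spin it briefly, and run the solvent over the walls as you dissolve it. Reconstitute the whole vial rather than trying to weigh out a portion. Adding 1 mL of sterile water gives a nominal 1 mg/mL, or about 400 µM, and you can use less if your dilution series needs a stronger stock.

Unless the supplier specifies net peptide, the labelled weight includes counterions and water, so the actual peptide is often around 70 to 85% of it. That hardly matters for a class doing twofold dilutions, but check the certificate of analysis if you ever need an accurate concentration. Absorbance at 280 nm won't help, because magainin 2 has no tryptophan or tyrosine.

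Divide what's left into aliquots sized for one practical, ideally in low-binding polypropylene tubes, since cationic peptides stick to glass and polystyrene when dilute. They should keep for a few months at -20 °C, though -80 °C is better if the next class is a year away. Make working dilutions on the day, and store unopened vials in the freezer with desiccant. It's also worth adding a line to the prep notes saying that the vial may look empty, so nobody throws a good one away.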